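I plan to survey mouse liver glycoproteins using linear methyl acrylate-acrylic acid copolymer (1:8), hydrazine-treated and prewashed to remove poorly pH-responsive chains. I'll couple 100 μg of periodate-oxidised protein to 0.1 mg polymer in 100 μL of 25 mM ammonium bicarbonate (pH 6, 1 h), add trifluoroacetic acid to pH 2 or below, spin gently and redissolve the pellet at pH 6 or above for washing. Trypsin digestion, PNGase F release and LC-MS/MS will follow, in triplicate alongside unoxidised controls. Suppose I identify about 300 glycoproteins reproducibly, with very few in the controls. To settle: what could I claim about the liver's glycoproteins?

If this survey misled despite clean controls, the likeliest place would be recovery of the loaded polymer. Unoxidised controls reveal material retained without aldehyde coupling, but they cannot reveal captured glycoprotein that stays in the supernatant. Prewashing does not test this either, because it selects chains before they carry any protein.

Could attached glycoprotein prevent precipitation? The polymer comes down when its carboxylates are protonated, and 0.1 mg carries roughly 1 μmol of them. The entire protein input is only about 2 nmol, assuming 50 kDa per protein, and glycoproteins are a minority of liver protein. The load is therefore perhaps a tenth or two of the polymer mass, as a rough estimate, and should leave its pH response largely intact. At pH 2, positively charged proteins also tend to associate with polyacids, which favours precipitation. Chains bearing very heavily glycosylated proteins could be recovered less well, but wholesale loss is incompatible with 300 reproducible identifications. Selective loss would shorten the list without making its members false.

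A second possibility is that an unglycosylated partner accompanies a captured glycoprotein, and so appears only in oxidised samples. Digestion and washing before PNGase F release should remove most such passengers. Requiring a localised Asn-to-Asp change within Asn-X-Ser/Thr for each reported protein makes this a minor source of error.

The supportable claim is that about 300 N-glycoproteins were reproducibly identified in mouse liver through oxidation-dependent capture, with sites assigned where the deamidated sequon peptides support them. This is a partial catalogue, favouring abundant and readily recovered proteins, and it may include plasma glycoproteins if the liver was not perfused. It does not establish the total number of liver glycoproteins, their relative abundance, site occupancy or glycan structures, and absence from the list does not show that a protein is unglycosylated.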